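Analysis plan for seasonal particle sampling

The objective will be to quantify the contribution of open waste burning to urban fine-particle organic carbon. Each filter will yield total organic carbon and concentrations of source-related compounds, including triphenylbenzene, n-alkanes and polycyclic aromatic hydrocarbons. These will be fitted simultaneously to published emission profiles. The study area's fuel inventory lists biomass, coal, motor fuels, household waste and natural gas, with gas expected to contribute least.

The primary model will contain every inventoried source, including gas. A second model will differ only by excluding gas. We will compare all contributions and publish both estimates wherever the difference exceeds model uncertainty. Garbage and biomass profiles will then be exchanged individually and the range reported.

Fit statistics and unassigned carbon will not select the winner. In Kathmandu Valley winter models, excluding gas, worth a percent or two of organic carbon, adds roughly half to the garbage estimate and reduces unassigned carbon while barely altering the fit. Our paired runs will show whether our own data behave similarly.

A coauthor asks, "Do we actually know why such a small source moves garbage so far?"

Not for certain. The likely explanation is that garbage and coal take up shared markers, such as aromatic hydrocarbons, that gas would otherwise explain. The gas profile could also be standing in for another missing source, so its carbon need not come from gas. The comparison is useful under either explanation, and we will run both models.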